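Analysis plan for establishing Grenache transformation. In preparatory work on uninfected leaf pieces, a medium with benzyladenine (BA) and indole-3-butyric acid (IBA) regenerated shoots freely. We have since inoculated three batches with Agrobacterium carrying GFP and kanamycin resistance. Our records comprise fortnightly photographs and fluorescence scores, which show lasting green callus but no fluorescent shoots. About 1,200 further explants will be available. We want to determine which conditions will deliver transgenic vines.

**Rationale.** Regeneration without infection may not predict what transformed cells need under selection. Gene delivery is evidently occurring, so we will hold infection constant. Merely raising IBA could fail because auxins are not interchangeable.

**Treatments.** With BA at 2.5 mg/L, we will compare indole-3-acetic acid (IAA) and IBA, each at 0.3, 0.4 and 0.5 mg/L, alongside a small original-medium control. Wider spacing could miss a narrow response. Explants will keep their assigned hormones from preculture through inoculation, selection and shoot formation. Uninoculated controls will verify selection.

**Sample size.** About 3/p explants give a 95% chance of at least one success at rate p. Assuming 2%, each treatment receives 150, spread over at least four plates and three infection batches.

**Endpoint.** Media will be ranked by independent GFP-positive shoots per inoculated explant. Plants confirmed by transgene PCR, negative vir PCR and Southern blotting will be reported separately, since most shoots may be lost.

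**Limits.** Support for 0.4 mg/L IAA is thin and confined to one cultivar, so we will retest any leader and widen the grid if none emerges.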